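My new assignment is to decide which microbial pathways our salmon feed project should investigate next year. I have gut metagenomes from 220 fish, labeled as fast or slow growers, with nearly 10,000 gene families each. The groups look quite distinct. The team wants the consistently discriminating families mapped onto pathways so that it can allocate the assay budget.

Ordinarily I'd rank by SHAP, prune to peak accuracy and map the consensus, but that could leave almost nothing to map despite excellent predictions. Any family missing one split's cutoff disappears.

Instead, I'll use Gini averaged over 20 differently seeded forests in each of ten splits, cut at each ranking's knee, and take the overlap through up to five pruning rounds. With groups this distinct, informative pathways could vanish without denting AUC, so I'll examine early rounds before budgeting. Evidence for Gini's greater stability is mixed, so I'll check SHAP's selection counts on those same splits.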